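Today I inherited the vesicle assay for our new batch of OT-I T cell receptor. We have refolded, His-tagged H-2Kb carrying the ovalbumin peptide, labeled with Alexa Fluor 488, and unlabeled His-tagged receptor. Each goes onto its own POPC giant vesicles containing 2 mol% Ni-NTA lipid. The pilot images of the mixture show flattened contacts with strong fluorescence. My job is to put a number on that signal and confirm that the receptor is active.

Would I see those contacts if the receptor were inactive? I might. Class I peptide-MHC prepared this way can make vesicles adhere and collect between them unaided, perhaps because the membrane aligns the molecules and lets weak interactions cooperate. Averaging every bright contact would credit all of that to the receptor. The sample I most need is therefore H-2Kb by itself.

1. I will incubate 2 pmol of H-2Kb with about 1.6 µg of lipid in 200 µl for 30 minutes and image touching vesicles. I will check receptor-only vesicles for adhesion too, and keep these loadings throughout.

2. Alongside them, I will run CD2 alone, which should not accumulate, and CD2 vesicles mixed with CD58 vesicles, which should.

3. From background-subtracted means, I will calculate R = I(contact) / [I(free A) + I(free B)]. Two equally coated membranes look twice as bright just by overlapping, which gives R = 1. If H-2Kb alone exceeds 1 while a lipid dye stays near 1, it is binding itself. I want means from at least three preparations.

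4. For the mixture, I will put a red lipid dye in the receptor vesicles and sort every contact by its partners. Only H-2Kb–receptor contacts speak to receptor activity. The H-2Kb–H-2Kb values get their own column beside the baseline.

5. If we move on to T cells, I will photograph existing patches first and dilute the vesicles to keep their coats even. I will divide each cell contact's intensity by that vesicle's free-membrane intensity, avoiding places where other vesicles touch it.

6. I will confirm cellular recognition with a weaker peptide on H-2Kb and with ZAP70 recruitment.

A raised baseline would not make me discard the H-2Kb, since such protein can still be recognized properly. The effect is known from only one laboratory, and refolding, dye or aggregates could be responsible. If the cause matters, I will compare freshly size-excluded and mostly unlabeled protein over several densities.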